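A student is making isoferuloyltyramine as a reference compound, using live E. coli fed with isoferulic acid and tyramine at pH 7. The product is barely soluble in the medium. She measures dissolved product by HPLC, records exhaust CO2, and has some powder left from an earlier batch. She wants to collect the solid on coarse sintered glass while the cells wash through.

Question 1. Crystallizers are usually seeded, so why not seed here?
With the related feruloyltyramine, both pure and crude seed suppress supersaturation but can clog the filter. They neither raise the titer nor prevent the temporary fall in respiration.

Question 2. What should she do instead?
She should add no powder, let the product overshoot and nucleate unaided, and filter the broth fresh.

Question 3. How certain is this advice?
Isoferuloyltyramine filters well unseeded, but the evidence against seeding is thin. She should judge any seeded run by filtration time and recovery against an unseeded control.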